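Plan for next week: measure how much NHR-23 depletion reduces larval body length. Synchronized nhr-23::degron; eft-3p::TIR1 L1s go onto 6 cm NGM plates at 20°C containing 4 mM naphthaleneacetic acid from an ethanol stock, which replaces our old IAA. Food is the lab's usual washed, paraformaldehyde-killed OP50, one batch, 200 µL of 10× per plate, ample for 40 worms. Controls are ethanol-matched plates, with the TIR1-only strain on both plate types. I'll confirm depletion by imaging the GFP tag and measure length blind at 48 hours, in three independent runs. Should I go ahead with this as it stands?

The newest ingredient is the naphthaleneacetic acid, so I'll start there. It activates TIR1 as IAA does, but at 4 mM it is also a substantial dose of weak acid that could lower the plate pH or slow larvae directly. Either effect would shorten my TIR1-only worms too, and I have those on both plate types, so I can separate it from depletion. Ethanol can serve as a carbon source or a mild stressor, but every plate gets the same amount.

Could the compound change the food? With a living lawn, inhibited bacterial growth might leave treated worms with less to eat. Mine is dead, from one batch and dispensed in equal excess, so it can neither grow differently nor appreciably metabolize the auxin. Washing deals with leftover paraformaldehyde. Fixed bacteria may slow development somewhat, which could leave my controls younger at 48 hours than on live OP50, but all four groups share that diet.

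TIR1 can also degrade some tagged protein without auxin, and the tag itself might weaken NHR-23. That would shorten my untreated baseline and make the induced effect look smaller. However, I'm already measuring both strains on ethanol plates, so any shortfall large enough to matter will be visible in the data. The GFP imaging will show whether the new compound removes the protein.

Finally, NHR-23 drives molting and cuticle production, so depletion from L1 will probably leave animals delayed or arrested as well as misshapen. That would complicate a claim about size at a matched stage. My question is how much shorter depleted larvae are after the same time, and failed molts are a legitimate part of that answer.

I'm confident that the design covers the plausible alternatives, and I'll go ahead next week as written. I'll report the reduction in length at 48 hours in the degron strain, relative to any reduction in the TIR1-only strain, treating the three runs as my replicates.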